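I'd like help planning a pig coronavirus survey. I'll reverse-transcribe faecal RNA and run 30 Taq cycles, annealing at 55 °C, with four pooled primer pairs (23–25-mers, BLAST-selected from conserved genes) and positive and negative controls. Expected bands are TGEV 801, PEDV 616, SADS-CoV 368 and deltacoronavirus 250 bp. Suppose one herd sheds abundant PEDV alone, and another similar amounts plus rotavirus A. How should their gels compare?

The gels should look essentially the same. Both herds should give a strong 616 bp PEDV band, with nothing at 801, 368 or 250 bp. Rotavirus A will go undetected because none of your primers targets it.

For rotavirus to produce a misleading band, two primers would have to bind its cDNA in facing orientations, with well-matched 3′ ends, at a spacing that happened to mimic one of your products. Pooling eight primers increases the possible pairings, but rotavirus is unrelated to coronaviruses, and BLAST-selected 23–25-mers are very unlikely to meet all those conditions at 55 °C over 30 cycles. An isolated mispriming event would not give exponential amplification.

Nor should rotavirus noticeably weaken the PEDV signal. Its RNA just adds to the large background of host and bacterial nucleic acid already present in faeces, and unamplified material consumes very little PCR reagent. With similar, abundant PEDV loads, the bands should be of similar brightness. Provided your controls behave, score both herds as PEDV-positive and negative for the other three coronaviruses.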